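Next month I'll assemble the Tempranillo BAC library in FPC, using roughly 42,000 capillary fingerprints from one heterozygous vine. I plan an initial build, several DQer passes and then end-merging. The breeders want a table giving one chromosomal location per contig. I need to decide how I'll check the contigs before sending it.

I need independent anchors, because grapevine chimeras can form ahead of merging, keep many questionable (Q) clones after DQing and hold together at 1e-60. Neither reviewing merges nor rebuilding will clear them. Since labs' results differ, I'll check whether my contigs with at least 20% Q clones are chimeric more often than low-Q ones of similar size and anchor count. If clearly so, I'll try them first, and otherwise I'll screen broadly. I'll split when markers or end sequences place at least two clones on each of two chromosomes.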